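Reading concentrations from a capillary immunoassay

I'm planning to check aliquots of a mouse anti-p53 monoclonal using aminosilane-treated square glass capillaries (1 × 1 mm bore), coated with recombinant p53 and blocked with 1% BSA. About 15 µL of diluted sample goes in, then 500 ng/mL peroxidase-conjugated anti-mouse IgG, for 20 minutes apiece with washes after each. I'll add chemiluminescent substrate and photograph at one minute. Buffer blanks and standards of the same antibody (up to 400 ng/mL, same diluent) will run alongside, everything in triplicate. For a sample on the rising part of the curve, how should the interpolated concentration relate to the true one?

Interpolation works when a sample and a standard of equal concentration give equal light. Here they contain the same antibody in the same diluent and meet the same surface, conjugate and incubation times, so the question is whether any step treats them differently.

Incomplete binding is one candidate. A 15 µL sample fills about 15 mm of the capillary, and IgG diffuses roughly 0.3 mm in 20 minutes, compared with 0.5 mm from the centre to the wall. Capture will therefore probably be incomplete. However, standards experience the same transport limit and depletion, so both are built into the curve. A timing difference of a minute would change capture by only a few percent.

Limited conjugate is another, since 500 ng/mL is only a small excess over the top standard. Yet unbound primary antibody is washed away first, so the conjugate meets only the captured fraction, and the usual high-dose hook mechanism does not apply. Any shortage of conjugate or coated p53 would flatten the top of the curve, without biasing a sample on the rising part.

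Background adsorption to the aminosilane could also contribute light. Blocking and washing should keep this modest, the blanks reveal conjugate sticking, and any sticking of the primary is shared by the standards. It would mislead only if an aliquot were much stickier than the standard, for example through heavy aggregation, and nothing described suggests that.

The interpolated value should therefore approximately equal the true concentration of the diluted sample, within assay scatter and with no expected bias in either direction. Multiplying by the dilution factor gives the aliquot concentration. Strictly, this is p53-binding antibody relative to the standard, so an aliquot that has lost activity will read below its total IgG content.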